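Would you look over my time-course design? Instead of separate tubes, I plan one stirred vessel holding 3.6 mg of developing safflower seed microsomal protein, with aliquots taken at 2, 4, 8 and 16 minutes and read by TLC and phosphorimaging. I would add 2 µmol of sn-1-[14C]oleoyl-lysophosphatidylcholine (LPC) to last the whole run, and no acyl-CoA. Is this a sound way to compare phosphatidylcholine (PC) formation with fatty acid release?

The sampling is fine, but that dose could hide the PC-forming activity. These membranes make mainly PC when added LPC is close to their own content. A large excess can give mainly fatty acid, though the evidence is slight and the reason unsettled.

Measure the native LPC and roughly match it. For your vessel, use 40 nmol in 0.1 M phosphate, pH 7.2, at 30 °C. Run companion incubations at ten times the pool and at your proposed dose, with equal protein and a heated-membrane blank. Use only time points at which LPC remains, and lengthen the screen exposure if bands are faint.

Image diacylglycerol as well, since it can carry about a quarter of the product signal. Develop halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dry, and develop fully in heptane/diethyl ether/acetic acid (70:30:1). It probably arises from new PC, so plot PC with and without it. Check for substantial sn-2 label with phospholipase A2 before naming the activity transacylation.

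Keep 2 µmol only if the product split agrees across doses. If it differs, use about 40 nmol and report the difference.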